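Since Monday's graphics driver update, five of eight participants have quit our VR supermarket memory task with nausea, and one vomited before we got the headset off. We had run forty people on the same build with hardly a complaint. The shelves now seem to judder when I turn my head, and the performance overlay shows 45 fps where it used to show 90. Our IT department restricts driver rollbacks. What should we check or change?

The drop to 45 fps is almost certainly the cause. Exactly half rate suggests the runtime is missing its 90 Hz deadline and synthesising alternate frames. Pause testing and request the rollback today as a participant safety issue, citing the vomiting incident.

Meanwhile, check these in order:

- The update may have reset settings. Restore maximum performance mode, remove frame caps and forced vertical sync or antialiasing, and confirm that the task uses the dedicated GPU.
- The runtime may have changed its render resolution or forced half rate. Restore the old resolution and temporarily disable motion smoothing or Asynchronous Spacewarp.
- The driver may conflict with the runtime. Update the headset software, clear the shader cache and ask IT for a clean install or newer driver.

Frame timing is the quickest way to separate these. Comfortably under 11 ms while stuck at 45 fps suggests a cap, while anything over means rendering is too slow. If a simple VR scene also struggles, suspect the driver or runtime.

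If nothing works, borrow a machine that hasn't updated. Lower the graphics quality only as a last resort, since that changes your stimuli.

Before restarting, confirm a steady 90 fps through the whole task and have IT freeze updates. Report the adverse events to your ethics committee, and flag all eight sessions for exclusion, including those completed.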